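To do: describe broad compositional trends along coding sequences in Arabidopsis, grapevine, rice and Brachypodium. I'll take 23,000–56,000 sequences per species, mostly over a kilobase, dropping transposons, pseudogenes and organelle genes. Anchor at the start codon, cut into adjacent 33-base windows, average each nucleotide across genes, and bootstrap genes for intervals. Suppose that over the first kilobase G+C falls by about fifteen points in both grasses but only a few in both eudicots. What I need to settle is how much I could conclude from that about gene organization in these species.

The only things handling your sequences are computational steps, so I'd ask what each adds. Filtering removes genes with atypical composition, as intended. Your 33-base windows hold exactly eleven codons, so they introduce no reading-frame oscillation, and the fixed ATG affects only the first window.

Anchoring at the start means short genes drop out as you move along. That could mimic a decline, since short grass genes tend to be GC-rich. But most of your sequences span the whole kilobase. As a rough example, losing 30% of genes that are ten points richer than the rest lowers the mean by only three points, far short of fifteen. Replotting only genes longer than a kilobase will show the actual contribution.

Averaging also merges different kinds of genes. Grasses have some that stay GC-rich throughout and others that fall steeply, and narrow bootstrap intervals describe the mean without showing that variety. This limits statements about individual genes, but doesn't undermine a broad trend.

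You could conclude that coding sequences in rice and Brachypodium have, on average, a much stronger 5′-to-3′ G+C gradient than those in Arabidopsis and grapevine. That is a real difference in how composition is organized along their genes, consistent with a grass-versus-eudicot contrast. It wouldn't show that every gene follows the curve, that all monocots do, or what causes it. Since coding sequences omit introns and UTRs, linking it to exon structure would need those annotations, but the descriptive conclusion stands as planned.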